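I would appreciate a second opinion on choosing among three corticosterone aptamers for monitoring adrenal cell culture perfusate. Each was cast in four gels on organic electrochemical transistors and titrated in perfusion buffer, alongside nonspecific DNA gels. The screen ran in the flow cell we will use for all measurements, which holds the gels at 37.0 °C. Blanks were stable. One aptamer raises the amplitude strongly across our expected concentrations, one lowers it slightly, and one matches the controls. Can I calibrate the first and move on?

Yes, go ahead with the first aptamer. A screen at a single temperature misleads when the sensor will later run warmer or cooler, because temperature can change how an aptamer refolds on binding and so erase or invert its signal. Your gels were screened at 37.0 °C in the same cell and buffer in which they will work. The ranking and polarity you measured are therefore the ones that apply, and a temperature series would not change this choice.

For each gel, calculate R = ΔV − ΔV₀, the on–off amplitude minus its blank. Fit R = Rmax·c/(KD + c), where c is free corticosterone, Rmax is positive for your aptamer, and KD is an apparent value for the immobilized DNA. Check that the four gels agree and that your expected concentrations lie below the plateau. Then convert sample readings with c = KD·R/(Rmax − R), running blanks and a known standard as you normally would.

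Set the other two aside. The flat one might still bind, but it gives no usable signal in your instrument.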